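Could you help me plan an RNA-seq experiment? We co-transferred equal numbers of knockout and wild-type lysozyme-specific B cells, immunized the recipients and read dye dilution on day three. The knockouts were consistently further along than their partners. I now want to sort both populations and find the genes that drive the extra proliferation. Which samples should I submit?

First establish that there is extra proliferation. If the knockouts take T cell help from their partners, your gene list could mostly describe deprived wild-type cells.

Repeat the transfer alongside a mix in which wild-type littermate cells replace the knockouts. Use about equally many recipients, and match the partner preparation, allotypes, ratio, dose and immunization. Score the highly divided fraction in all four populations. Then estimate knockout minus littermate, and partners of knockouts minus partners of littermates. Calculate confidence intervals with mice as replicates and experiments as blocks. Subtracting one group's within-mouse gap from the other's would merge these two effects again.

Let the answer direct the sequencing. If the knockouts gained, look for drivers by comparing them with the littermate cells. If the partners lost, compare the two partner populations, and ask what the knockouts do to restrict them. Both can happen, so sort and bank all four. Evidence for such partner effects is narrow, so check that any shift repeats before paying for libraries.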